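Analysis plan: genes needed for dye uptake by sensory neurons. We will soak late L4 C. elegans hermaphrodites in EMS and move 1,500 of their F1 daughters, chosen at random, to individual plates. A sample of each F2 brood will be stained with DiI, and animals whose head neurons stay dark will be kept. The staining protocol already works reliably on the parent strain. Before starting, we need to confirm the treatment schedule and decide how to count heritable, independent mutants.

A dark F2 animal arises through a chain of events. EMS ethylates a guanine in a parental germ cell, the damaged base mispairs at some later replication, and the resulting mutation enters the germline of an F1. If that germline is heterozygous throughout, selfing makes about a quarter of the F2 homozygous.

The delay before mispairing matters when dominant mutants are chosen by their F1 phenotype. After L4 or adult treatment, a mutation may become fixed only within the F1 embryo, giving an animal that looks mutant but may lack the change in its germ cells. Such screens are better started from parents at about L2.

Our F1s are chosen at random, and the phenotype is first scored in the F2. The mutations we detect have therefore already passed through an F1 germline, and one confined to F1 body cells never becomes a candidate. We will keep the customary late L4 treatment, which exposes many germ cells per parent.

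1. Treat late L4s with 50 mM EMS for four hours at 20°C in a fume hood, then wash them and let them recover on food.
2. Distribute the parents among labeled plates, and record the source of each singled F1.
3. Stain a few dozen F2s per brood alongside an untreated control, so that a recessive class is unlikely to be missed.
4. Single several dark animals from each positive brood, since some may be sterile. Keep the original plate so that heterozygous siblings can be recovered.
5. Stain the F3. A fully penetrant homozygote should give only dark progeny.
6. Keep one line per F1, then backcross it and test complementation. Flag allelic lines from the same parental plate as possible duplicates.
7. Report the yield as confirmed independent lines divided by haploid genomes screened, counting two genomes per F1 whose brood was scored.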